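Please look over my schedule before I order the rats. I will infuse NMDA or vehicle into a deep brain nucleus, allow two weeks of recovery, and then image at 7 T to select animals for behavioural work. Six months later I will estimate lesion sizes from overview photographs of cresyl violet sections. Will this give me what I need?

Your two-week wait stands out, because the T2 signal will have gone. Image at one hour, when successful infusions show their largest bright region and failed or vehicle infusions show little. Use that only for selection, as it is around five times the true size.

Your six-month endpoint matters too. Cresyl violet overviews miss roughly half the damage even early, and more by then. Trace neuronal loss with NeuN instead, multiplying summed area by sampling interval. Reports are inconsistent across labs, so pilot both steps against histology before rejecting animals.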